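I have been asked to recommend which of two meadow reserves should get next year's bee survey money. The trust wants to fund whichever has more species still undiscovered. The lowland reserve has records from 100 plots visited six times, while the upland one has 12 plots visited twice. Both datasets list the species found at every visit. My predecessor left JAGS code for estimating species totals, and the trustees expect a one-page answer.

The decision rests on estimated richness minus observed richness, so I need to know how each estimate can mislead. The code is a data-augmented occupancy model with a Beta(0.001, 1) inclusion prior. It would be natural to read bad convergence as a need for more fieldwork, but that could send the money to the wrong reserve. In this JAGS setup, richness R-hat is worst, above 1.5 and up to infinity, where almost nothing remains undiscovered, because the inclusion indicators seldom change state.

For each reserve, I will simulate occupancy ψ and detection p from pilot community distributions and take the mean of [1 − ψ(1 − (1 − p)^J)]^S, with S plots and J visits. That estimates the share missed.

If the lowland share is tiny, I will use contrasting initial indicators, read the richness traces individually, check hyperparameter convergence separately and mention any lasting sticking. I cannot count on more iterations to fix it.

If the upland share tops about 15–20%, even well-mixed chains will give a wide, often exaggerated total. That would support surveying there, but I will promise no particular number of new bees.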